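When only a large, unselective dose of a sphingosine kinase 1 inhibitor affects cells, it is tempting to credit a different enzyme. That may be mistaken, since serum possibly replaces the lipid product that a small dose cuts off.

It is equally tempting to reject an iron carrier that fails to boost bacterial growth, although the digested protein in the broth can be delivering iron already. Both readings overlook a supply that nobody meant to provide.

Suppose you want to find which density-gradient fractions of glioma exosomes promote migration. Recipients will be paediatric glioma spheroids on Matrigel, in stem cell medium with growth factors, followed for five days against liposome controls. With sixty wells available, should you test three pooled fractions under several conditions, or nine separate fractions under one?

Every well will hold some equivalent of the test material, and a shared background can flatten the differences between treatments.

- The factor being judged is the enzyme, the carrier or, here, a fraction.
- The overlooked supply is serum, digest or, here, growth factors and recipient exosomes.
- The error is underestimation, so every fraction might seem inactive, possibly through saturation.

Choose the pools, and spend the spare wells on suppression and add-back. Changing the medium cannot remove a source that lies in the cells, so use GW4869, at a non-toxic dose near 10–20 µM that measurably lowers secretion. Test liposomes and each pool (10 µg/mL protein every 48 hours) with inhibitor or matched DMSO, and rank pools by how much migration they restore under inhibition.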